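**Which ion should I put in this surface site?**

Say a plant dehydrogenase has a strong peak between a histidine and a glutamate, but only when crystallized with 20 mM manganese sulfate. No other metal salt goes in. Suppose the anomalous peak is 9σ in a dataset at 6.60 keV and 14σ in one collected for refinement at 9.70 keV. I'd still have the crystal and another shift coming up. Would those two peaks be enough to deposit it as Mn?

No. Your second energy lies just above the zinc edge, and a site that appears only with manganese may contain zinc even when you added none. The taller peak doesn't prove zinc either. Manganese scatters at that energy too, and a cleaner dataset gives more σ for the same signal. Your numbers would fit either manganese or a mixture.

What separates them is whether the peak jumps when you cross an edge. Remount the crystal and take a fluorescence spectrum at around 12 keV. If there is no zinc or other extra metal, just confirm manganese in the normal way.

If you see zinc, scan the edges and collect at roughly 9.60 and 9.70 keV, then 6.50 and 6.60 keV. Straddle the edge of any other metal you find as well. The spectrum alone won't do, as it can't tell you where the metal sits.

Keep phases and resolution the same for all the anomalous maps, and scale them before comparing. I'd first try f″(S) × site peak / mean sulfur peak, using well-ordered sulfurs and f″(S) of 0.4 electrons for the zinc pair and 0.8 for the manganese pair.

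Deposit Mn if only its pair jumps, Zn if only its pair does, and a mixed site if both do.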